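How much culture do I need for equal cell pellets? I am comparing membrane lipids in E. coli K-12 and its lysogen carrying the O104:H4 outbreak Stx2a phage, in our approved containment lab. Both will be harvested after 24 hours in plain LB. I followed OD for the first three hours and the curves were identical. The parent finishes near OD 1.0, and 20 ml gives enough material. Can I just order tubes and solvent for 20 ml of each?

Best answer: Expect 20 ml to leave you well short. This lysogen can keep pace through exponential growth, peak as stationary phase begins, and then fall to roughly 10-30% of the parent's final OD. The apparent cause is prophage induction and lysis, with no inducer added. Your readings stopped too early to show it.

Matching OD × volume would take about 70 to 200 ml, and that pellet could contain membrane debris along with survivors. I would harvest both strains earlier.

Choose the time from a full 24-hour pilot in your own vessels, noting doubling time, peak OD, final OD and the loss, 1 − final/peak. Also run qPCR on the exponential starter and final whole culture. With ΔCt = Ct(phage gene) − Ct(chromosomal gene), the copy increase is 2^(−ΔΔCt), where ΔΔCt is final minus starter. A large increase with falling OD supports induction. Size your pellets from the OD at a time safely before the peak.

The evidence covers only this phage and a close relative in one host. Other Stx2a phages can differ, and uninduced 933W lysogens may release no detectable phage.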